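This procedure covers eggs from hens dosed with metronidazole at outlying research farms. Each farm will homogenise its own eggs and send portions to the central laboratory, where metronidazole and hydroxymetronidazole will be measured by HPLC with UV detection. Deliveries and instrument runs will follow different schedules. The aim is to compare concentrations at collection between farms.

1. **Freeze portions at −20 °C at the farm, immediately after blending.** This step matters most. At 4 °C, a month typically removes over half the metronidazole and about three quarters of the hydroxymetronidazole, and three months removes almost everything. A farm with slower deliveries could appear to have cleaner eggs.

2. **Ship them frozen, with collection dates and temperature records.** Neither the detector nor an internal standard added at extraction can account for residue lost beforehand.

3. **Analyse within one month of collection.** Both compounds are stable at −20 °C for that period. By three months, expect to lose roughly 15% of the drug and 20% of the metabolite.

4. **Allow brief chilling when extraction is on the day of collection.** A few hours gives little opportunity for loss.

5. **Check any longer refrigeration before accepting it.** Using the farm's normal handling, separately prepare several unspiked homogenates with low but clearly quantifiable residues. Spiked egg may behave differently. Assay both compounds in triplicate, store aliquots at 4 °C and −20 °C for the longest expected delay, and reassay against fresh standards.

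6. **Act on the check.** Accept that delay and handling if every aliquot matches its starting value within assay variation. If any refrigerated batch falls, require immediate freezing. If frozen aliquots fall too, examine the assay and shorten storage. The check shows whether residue is lost, but cannot say why. Egg chemistry and spoilage microbes are both unproven explanations, and freezing is appropriate for either.

7. **Set apart samples that have been refrigerated for weeks.** Average losses are unreliable correction factors, and a more sensitive instrument finds only the remainder. Freeze what is left and report its history. Record positives as minimum concentrations and negatives as inconclusive, and base the farm comparison on samples extracted the same day or frozen promptly and analysed in time.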